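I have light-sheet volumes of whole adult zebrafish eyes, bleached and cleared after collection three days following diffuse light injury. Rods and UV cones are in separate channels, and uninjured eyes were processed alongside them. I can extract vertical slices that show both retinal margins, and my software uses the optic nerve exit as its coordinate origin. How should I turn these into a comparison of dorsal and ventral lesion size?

Reset the origin to the middle of the retinal arc. Because the nerve exits ventrally, your current coordinates call the central damage band dorsal, potentially reversing the rod result.

In each vertical slice, follow the curved retina from margin to margin and put zero halfway along that path. For rods and UV cones separately, mark the lesion borders against your controls and measure the damaged arc length on each side of zero. Divide each length by half the total arc, then compare the two fractions within each fish.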